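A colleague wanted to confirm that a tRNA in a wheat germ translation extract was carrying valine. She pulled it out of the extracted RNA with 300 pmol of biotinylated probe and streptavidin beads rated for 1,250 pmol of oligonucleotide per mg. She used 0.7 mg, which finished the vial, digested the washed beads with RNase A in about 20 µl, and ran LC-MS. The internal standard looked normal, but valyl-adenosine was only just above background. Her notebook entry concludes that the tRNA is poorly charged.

That conclusion is premature. Her probe required only about 0.3 mg of beads (1.25 × 300 ÷ 1,250). Using over twice that barely improves capture, and when digestion happens on the pellet in such a small volume, it can erase half the signal or more.

She should repeat at 0.3 mg, bracketed by 0.15 and 0.6 mg in triplicate, because the size of this loss is not well established across systems. She should retain the lightest pellet that gives nearly the highest volume-corrected signal, then add input RNA if the peak remains low.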